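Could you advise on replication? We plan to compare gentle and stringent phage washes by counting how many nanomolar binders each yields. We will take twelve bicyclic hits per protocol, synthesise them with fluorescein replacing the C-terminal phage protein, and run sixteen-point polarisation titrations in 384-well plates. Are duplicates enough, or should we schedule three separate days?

Before fixing the schedule, notice that every hit will be classified through one chemically altered version. An added group can interfere differently with each molecule carrying it, so uniform treatment need not give uniform error. In peptide fibres, for example, the apparent mixing of two components can depend on which carries which dye, probably because each is perturbed differently. Imaging more fibres cannot fix that.

Your fluorescein could similarly push some strong binders into the weak category. If the washes favour different sequence families, you might credit the wrong protocol, and do so consistently on all three days.

Replacing the phage protein with dye is not necessarily harmless. A bicyclic peptide can be micromolar with C-terminal fluorescein yet nanomolar with N-terminal fluorescein or none. The frequency is unknown, so you cannot apply a correction.

Budget first for unlabelled versions of all twenty-four hits. Measure them by surface plasmon resonance, or compete each against its own conjugate, using enough target to bind 50–80% of that tracer and fitting the full equilibrium with its own Kd. Spend your three days replicating those measurements, and count nanomolar binders from them.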